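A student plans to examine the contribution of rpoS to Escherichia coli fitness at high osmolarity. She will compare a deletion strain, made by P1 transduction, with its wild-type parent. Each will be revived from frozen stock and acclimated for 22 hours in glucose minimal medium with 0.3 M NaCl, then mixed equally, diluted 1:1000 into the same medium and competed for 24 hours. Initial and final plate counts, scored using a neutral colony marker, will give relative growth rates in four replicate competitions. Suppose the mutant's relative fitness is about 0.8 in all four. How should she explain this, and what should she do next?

I'll start with the size of the effect. A 1:1000 dilution allows about ten doublings, so a fitness of 0.8 means the mutant falls roughly two doublings behind, or about fourfold.

Could P1 have brought in something else? It transfers up to about 100 kb of donor DNA, and all four replicates would share any passenger mutation. But that passenger would have to cost around 20%, which is uncommon in a routine transduction, whereas the deletion itself offers a direct explanation. I think it is unlikely.

What about the handling? Acclimation removes freezer effects and dilutes away the glycerol, and the marker is neutral. Dilution and plating could shock salt-grown mutants, but both samples come from similarly aged cultures in the same medium, so that loss should largely cancel.

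I would read this as a real cost of losing RpoS in this medium. RpoS induces osmoprotective genes, including otsAB for trehalose synthesis, which matters when the medium supplies no compatible solutes. The deficit could include lag and stationary-phase survival as well as growth rate. Next she should run the same competition without added NaCl to establish how much is specific to salt, and restore rpoS in single copy as routine confirmation. Testing an otsAB mutant or rescue by glycine betaine would then probe the mechanism.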